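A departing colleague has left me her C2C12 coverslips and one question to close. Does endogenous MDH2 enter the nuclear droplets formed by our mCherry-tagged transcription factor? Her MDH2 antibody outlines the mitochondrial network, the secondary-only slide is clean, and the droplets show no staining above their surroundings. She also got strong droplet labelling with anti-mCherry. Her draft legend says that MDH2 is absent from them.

I cannot keep that legend yet. Her anti-mCherry shows that an antibody can penetrate the droplets, but MDH2 could be inside with its epitopes covered. Good mitochondrial labelling does not exclude that either.

What is missing is a droplet known to hold MDH2. I will swap the mitochondrial presequence for GFP, leaving the antibody's binding region, and transfect this with and without our factor. These cells and fresh experimental ones get her exact stain, read in far-red. I will look for labelling of diffuse fusion, include low expressers, and image native MDH2 at its own exposure. Picking droplets in green, I will compute droplet over neighbouring nucleoplasm for GFP and antibody, with background removed.

Should the antibody mirror GFP enrichment in the factor's droplets, the legend becomes "no detectable enrichment". Should green droplets go unstained, or none turn green, it becomes "undetermined". Green droplets alone would not show that native MDH2 goes there. Little is known about how often antibodies fail like this, which is why I want to see ours tested.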